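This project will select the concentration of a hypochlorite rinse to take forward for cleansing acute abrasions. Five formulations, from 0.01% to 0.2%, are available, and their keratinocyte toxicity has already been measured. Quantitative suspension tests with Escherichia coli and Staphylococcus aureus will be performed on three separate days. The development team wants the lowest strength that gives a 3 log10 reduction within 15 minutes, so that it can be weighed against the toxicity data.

The primary analysis will use a final load of 2 g/L peptone and 0.3 g/L albumin, because load composition can move the result by several logs. Albumin alone at this level lacks the chlorine-consuming peptides of exudate and would favor too weak a formulation. High albumin with erythrocytes could favor a needlessly toxic one.

Inocula will be suspended in sterile pH 7.2 broth containing, per liter, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride. Equal volumes of inoculum and 3 g/L bovine serum albumin will be held together for two minutes. Product will then be added to make up 80% of the mixture, and aliquots will be neutralized at 1, 5 and 15 minutes.

Reduction will be calculated as log10 control count minus log10 surviving count. The lowest strength meeting the target for both species on every day will advance. Standard clean and dirty loads will serve as sensitivity analyses.

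Because the surrogate is only lightly validated, that strength will be verified in equally diluted acute exudate. Conclusions will exclude bleeding wounds, undiluted exudate and biofilms.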